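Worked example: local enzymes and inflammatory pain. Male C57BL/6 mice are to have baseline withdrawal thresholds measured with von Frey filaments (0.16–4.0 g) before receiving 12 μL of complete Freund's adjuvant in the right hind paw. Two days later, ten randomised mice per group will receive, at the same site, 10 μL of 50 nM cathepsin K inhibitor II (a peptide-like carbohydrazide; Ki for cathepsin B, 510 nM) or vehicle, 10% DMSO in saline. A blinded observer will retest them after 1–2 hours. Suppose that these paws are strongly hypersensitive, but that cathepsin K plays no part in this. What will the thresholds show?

Since cathepsin K contributes nothing here, inhibiting it cannot relieve the hypersensitivity. Thresholds could still rise if the compound dulled touch through another target, so it is worth checking how much is being given.

Ten microlitres of a 50 nM solution contains just 0.5 pmol. Even undiluted, that concentration is about a tenth of the Ki for cathepsin B, which implies at most roughly 9% inhibition by simple reversible binding. Dilution in the swollen paw, competition from substrates and clearance over 1–2 hours will reduce this further. Numbing the paw with a conventional local anaesthetic takes injected concentrations in the millimolar range, roughly a hundred thousand times higher. The inhibitor would need an exceptionally potent, unrelated action on sensory nerves, and nothing here suggests one.

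The needle, the injected volume and the 10% DMSO may shift sensitivity somewhat, but both groups receive them. Randomisation and blinded testing also guard against a systematic difference from allocation or scoring.

Both groups will therefore remain strongly hypersensitive. As a rough guide, thresholds that began near 1 g or above will sit at a few tenths of a gram, with some mice responding to the lowest filament. Inhibitor-treated paws will show no meaningful recovery towards baseline and will differ from vehicle-treated paws only by ordinary scatter.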